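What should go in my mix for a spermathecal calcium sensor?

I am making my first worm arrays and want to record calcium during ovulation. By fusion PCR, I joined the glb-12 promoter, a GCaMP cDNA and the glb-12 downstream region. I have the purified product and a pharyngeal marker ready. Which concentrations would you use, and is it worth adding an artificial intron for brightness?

Inject your cassette at 50 ng/µL with the marker, and add the native glb-12 introns as purified PCR fragments at 2–6 ng/µL apiece. From genomic DNA, make one product for intron 1, one spanning introns 2 and 3, and one for intron 4.

Without them, these flanks will not drive somatic gonad expression, even with an artificial intron. Recloning is unnecessary, presumably because everything injected joins one array, bringing intronic enhancers near the promoter. That mechanism is unproven. Before recording, check the spermatheca itself in several lines, alongside lines made without fragments.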